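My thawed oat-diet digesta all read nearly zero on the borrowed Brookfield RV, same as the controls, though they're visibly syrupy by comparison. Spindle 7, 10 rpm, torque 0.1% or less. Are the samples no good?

The samples are probably fine. Spindle 7 is meant for very thick pastes, and on an RV at 10 rpm its full scale is 400,000 mPa·s. Your 0.1% torque therefore corresponds to 400 mPa·s, so water and a light syrup both look like zero. You need 10 to 100% torque for a reliable reading.

If you have enough to fill a 600 mL beaker to the spindle mark, try spindle 1 or 2 at 50 rpm, covering about 20 to 200 and 80 to 800 mPa·s respectively. For smaller volumes, ask for the small sample adapter with spindle 21. Better still, borrow an LV cone and plate instrument, which needs only 0.5 mL of supernatant with a CP-40 cone and can also measure your thin controls.

Find your settings using one thick sample and one control, then keep spindle, speed and temperature the same wherever possible, since oat digesta thin with shear. For the usual liquid phase measurement, spin at about 10,000 g for ten minutes and read the supernatant at 37 °C. Freezing can hide beta-glucan viscosity, probably by aggregating it, so also read a portion heated in a sealed tube at 80 °C for ten minutes and cooled. Heat the controls too, since they also thicken. Report both readings, as heated values may differ from those in the gut.

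Leave any remaining samples frozen until the setup works, and keep thawed ones on ice, because enzymes in digesta continue to degrade beta-glucan. If those cannot wait, timing supernatant drainage from the same pipette will give you a rough ranking today.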